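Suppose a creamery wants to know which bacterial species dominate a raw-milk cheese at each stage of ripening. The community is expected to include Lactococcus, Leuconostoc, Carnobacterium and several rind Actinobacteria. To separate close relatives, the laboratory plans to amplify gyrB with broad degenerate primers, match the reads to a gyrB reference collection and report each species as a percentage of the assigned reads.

Assign the reads against both gyrB and its paralogue parE, labelled by gene and species, before discarding any. The two genes are closely similar in Firmicutes, and broad primers amplify both. In several food taxa, including Carnobacterium and Leuconostoc, parE can supply most of the reads. A gyrB-only collection then cuts their counts severalfold while leaving species that yield only gyrB untouched.

Next, calculate parE / (gyrB + parE) for each species. If this share is negligible throughout, gyrB counts suffice. Otherwise, add each species' gyrB and parE reads, without halving, and divide by all reads of both genes in the sample.

The sum is a workable estimate, though it need not be closer to the truth than gyrB alone, and some parE-rich taxa still come out low. Sequence a mock community of the cheese species and compare both profiles with its known composition, species by species. Mark any taxon that stays severalfold off as unreliable. Give the creamery the pooled percentages unless they match the mock less well.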